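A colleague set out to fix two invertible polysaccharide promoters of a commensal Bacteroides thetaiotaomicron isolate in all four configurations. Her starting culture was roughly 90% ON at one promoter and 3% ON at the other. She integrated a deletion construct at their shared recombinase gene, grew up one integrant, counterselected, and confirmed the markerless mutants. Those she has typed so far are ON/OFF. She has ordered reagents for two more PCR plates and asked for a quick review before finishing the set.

Two more plates are unlikely to finish it. Removing the recombinase traps each cell in its current configuration, and ON/OFF dominated the starting culture. With independent switches, OFF/ON would occur at 0.10 × 0.03 = 0.003. The number of independent clones needed for 95% confidence, ln(0.05)/ln(1 − p), is then about 1,000. Her mutants all descend from one integrant and may be even more uniform.

However, any one of them can be the parent of the whole set. Expressing the recombinase from a plasmid restarts inversion and can lift the wild-type bias. Once the plasmid is lost, each cell is locked again.

She should clone the complete gene behind an active promoter in a replicating E. coli–Bacteroides shuttle plasmid. It must not integrate, because everything depends on removing it afterward. She should transfer it into one mutant, grow with antibiotic, and run orientation PCR with that mutant and the wild type as controls. Strong products for both directions at both promoters are the signal to proceed. Weak ones call for more passages or different expression. Support for this effect is limited to one recombinase, and endpoint bands do not establish equal frequencies, so qPCR is worthwhile.

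She should then carry several cultures without antibiotic, plate for single colonies, and patch to find sensitive ones, continuing the transfers if necessary. Both promoters need typing in each cured clone. Around 30 clones will do for a configuration at one in ten, and the formula covers other frequencies. Several independent isolates of each should be restreaked and frozen.

Final checks are PCR for loss of plasmid and gene, stable orientation after passage, switch sequencing for repeat number, transcripts from both loci in every configuration, and settling before growth curves. A stubborn plasmid or absent configuration calls for allelic exchange. If another recombinase acts on these sites, the strains will not stay locked.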